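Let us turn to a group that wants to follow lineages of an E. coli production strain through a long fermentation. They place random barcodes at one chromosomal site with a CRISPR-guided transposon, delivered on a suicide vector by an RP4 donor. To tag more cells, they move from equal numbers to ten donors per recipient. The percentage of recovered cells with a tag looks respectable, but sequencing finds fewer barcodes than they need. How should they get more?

You may be tempted to add still more donors. But remember that a percentage describes only the survivors. Natural RP4 makes its new host resistant to further mating through an exclusion protein, TrbK. This vector has no such gene, so donors keep engaging the same cell, and when that cell dies, its barcode goes with it.

So give the transferred DNA its own trbK, with expression signals that the recipient recognises. It costs a few hundred bases. Placement within the transposon is known to work, but it leaves a permanent gene in lineages that you want to be neutral. Backbone placement should protect only briefly and is unproven, so build both.

Now test them beside the original vector, in triplicate, at 1:1, 10:1 and any ratio you intend to use. Do not assume protection beyond tenfold excess. Keep recipient numbers and mating time equal, select against the donors, and count living and tagged recipients. Divide the living count by that from a mock mating without donors. If extra donors depress this value and trbK restores it, mating was killing your cells. Pick the condition giving the most tagged cells per mating, and verify it by counting distinct barcodes.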